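Dear colleague,

An acidic peptide injected into a chromatograph can turn up in the following run. Some lingers in the system, less so when protamine is present, possibly through ion pairing. Pure standards can therefore lose more than protamine-containing samples, skewing the calibration. Apparatus that should merely contain a molecule can hold on to it, which brings me to your plan.

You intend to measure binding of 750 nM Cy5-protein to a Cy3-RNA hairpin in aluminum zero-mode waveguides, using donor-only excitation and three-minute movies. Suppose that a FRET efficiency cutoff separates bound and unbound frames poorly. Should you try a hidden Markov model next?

Your protein can linger on the waveguide as the peptide does in the chromatograph. Yours, though, stays in view, adding acceptor signal even under donor-only excitation. Efficiency rises, false events appear and occupancy reads high. A Markov model fitted to efficiency inherits all this.

The chromatographer needs an additive, but you can use your second channel, because sticking leaves the donor unchanged and real binding lowers it. Correct background and bleed-through, and cut out donor blinks and bleaching. From the acceptor A and donor D, calculate A × (D − D0)², taking D0 as the median of that trace's upper donor plateau. Place one threshold per trace in the gap above baseline, and confirm that accepted events start and finish with opposing steps in the two channels.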